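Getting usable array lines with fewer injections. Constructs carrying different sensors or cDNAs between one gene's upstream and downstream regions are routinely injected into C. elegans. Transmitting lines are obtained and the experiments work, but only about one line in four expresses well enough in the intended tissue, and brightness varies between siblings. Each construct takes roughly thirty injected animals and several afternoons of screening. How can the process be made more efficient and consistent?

I'd move to single-copy insertion, since you keep reusing the same flanks. Arrays vary in copy number, silencing and mitotic loss, which explains both the poor lines and the sibling differences.

1. Build one vector with your flanks and a cloning slot for recombinase-mediated cassette exchange (RMCE). Around ten to fifteen well-injected animals usually suffice, and insertions take about two weeks with little screening. Keep two per construct. MosTI is a good alternative.

2. Test brightness with one sensor first, because single copies are dimmer. Use worm-optimized ORFs with synthetic introns. If it is too faint, make one integrated cGAL driver and cross it to UAS sensor lines.

3. If the flanks drive the tissue more weakly than a full genomic reporter does, you may be missing enhancers in the native introns, which synthetic introns don't replace. Build the native introns into the insertion vector, or use CRISPR to insert SL2 and the sensor after the endogenous stop codon, which retains intronic and distant enhancers. For arrays, try co-injecting the introns as PCR fragments at 2 to 6 ng/µL each. This may not help your gene, so compare lines with and without them.

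4. For quick experiments, keep arrays, using 10 to 25 ng/µL construct and carrier DNA to 100 ng/µL total. Inject both gonad arms of well-fed young adults, and prioritize F1s with signal in the target tissue. An SL2-linked fluorophore makes that possible for untagged cDNAs.

Integrate any excellent existing array you'll use for months, outcross it four to six times, and freeze it promptly.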